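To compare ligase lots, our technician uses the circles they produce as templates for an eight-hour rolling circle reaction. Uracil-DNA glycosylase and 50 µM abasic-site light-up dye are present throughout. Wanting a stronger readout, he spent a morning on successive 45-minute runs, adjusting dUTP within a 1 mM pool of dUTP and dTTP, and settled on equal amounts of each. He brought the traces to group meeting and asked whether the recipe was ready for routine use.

He has optimized how fast the signal appears, while the assay depends on how bright it is after eight hours. Those goals call for different mixes. A half-dUTP reaction supplies labeling sites rapidly, but its lead can be expected to last only about 100 minutes. Sparse incorporation, under roughly 2%, starts slowly and tends to finish higher. His choice could thus be 25 times too rich or more.

One full working day on the reader will address this. Using a single batch of circles, he should put 0, 5, 10, 20, 100, 500 and 1,000 µM dUTP into separate wells and bring each to 1 mM with dTTP. He should monitor them for eight hours and compare the closing values, corrected for the well lacking dUTP. The pattern to watch for is rich mixes flattening as lean ones keep rising. Should 5 µM prove best, he should try less, then confirm the leader alongside adjacent concentrations.

I would bet on about 10 µM, but support for that figure is slim. Changing the polymerase, circle, dye or nucleotide concentration means checking again.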